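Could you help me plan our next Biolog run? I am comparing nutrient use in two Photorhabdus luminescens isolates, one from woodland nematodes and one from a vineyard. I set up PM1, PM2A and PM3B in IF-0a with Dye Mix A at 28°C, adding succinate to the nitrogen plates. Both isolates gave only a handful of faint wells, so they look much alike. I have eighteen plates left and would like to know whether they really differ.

Replace the IF-0a first. It is reported to hold back Photorhabdus growth and respiration, which could hide real differences. Your carbon plates also lacked an organic nitrogen supplement, and tested strains could not use inorganic forms.

1. Make sterile, ammonium-free M9 from 12.5 mM disodium phosphate, 22 mM monopotassium phosphate, 8.5 mM sodium chloride, 2 mM magnesium sulfate and 0.1 mM calcium chloride, at pH 6.8. Include 1× Dye Mix A.
2. Supplement the carbon mix with 0.05% Casamino Acids, since more can raise the background. Supplement the nitrogen mix only with 20 mM D-mannose.
3. Support for this recipe is limited, so first try each isolate in both fluids in blank plates, with both supplements and matched dye and density. Fainter color in IF-0a suggests inhibition.
4. Suspend 48-hour LB colonies in each M9 mix to 85% transmittance, then dilute 0.12 mL to 12 mL per plate.
5. Load triplicate plates with 100 µL per well, and record every 15 minutes for 48 hours.
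6. Accept only substrates that consistently beat the negative control. Check PM3B against glutamine or glutamate, because ammonia may stay blank.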